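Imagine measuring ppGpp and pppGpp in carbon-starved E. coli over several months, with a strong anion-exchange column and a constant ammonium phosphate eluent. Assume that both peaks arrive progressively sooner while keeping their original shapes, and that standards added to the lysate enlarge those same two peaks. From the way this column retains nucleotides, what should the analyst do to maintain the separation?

Dilute the phosphate slightly and carry on. Retention comes from nucleotides competing with phosphate for charged sites. An ageing column retains them less, so reducing the competitor moves them later again. The splitting that calls for EDTA is a change in ppGpp's shape during ion-pair C18 work, whereas these anion-exchange peaks are intact and spiking confirms their identities. Ordinary drift therefore explains the movement. Lower the concentration stepwise at constant pH, re-equilibrate and recalibrate, then continue on the same column with a spiked lysate every 10–20 runs.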